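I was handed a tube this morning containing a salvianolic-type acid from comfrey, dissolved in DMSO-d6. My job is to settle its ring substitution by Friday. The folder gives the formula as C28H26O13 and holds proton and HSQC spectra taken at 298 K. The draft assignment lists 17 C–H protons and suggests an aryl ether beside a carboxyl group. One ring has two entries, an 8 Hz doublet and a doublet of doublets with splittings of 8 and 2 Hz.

Two entries tempt me to draw four substituents, but what causes that 2 Hz splitting? It implies a meta proton that nobody has listed. With this sort of acid, ring and oxymethine protons near the ether can become too broad to see while everything else looks crisp. So I should read 17 as "17 or more". I cannot use the HSQC to rule out another C–H, because the same broadening could erase its cross-peak.

The most useful thing I can do today is put a few microlitres of D2O into this tube and count again. Normally I would only watch the hydroxyls go. This time I need to search the baseline for arrivals and integrate even the ugly ones.

If that leaves carbons or correlations unaccounted for, I will book HSQC and HMBC at around 328 K and take the shifts from the cross-peaks. There is little precedent for these settings, so my test will be whether I find the meta partner and account for all 26 hydrogens. I will draw the rings after that.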